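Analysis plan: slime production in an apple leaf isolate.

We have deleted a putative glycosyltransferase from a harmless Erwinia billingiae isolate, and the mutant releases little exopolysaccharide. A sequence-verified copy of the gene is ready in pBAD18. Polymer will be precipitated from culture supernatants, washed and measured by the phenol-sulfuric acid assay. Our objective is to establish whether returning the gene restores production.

Rationale. The uninduced culture will be a primary test. Leakage from a multicopy plasmid can provide sufficient enzyme, whereas standard induction can push production down to mutant levels. Judging only induced cultures could make us discard the correct gene. Support for this effect is limited to one gene and its mechanism is unknown, so we will test both conditions.

Procedure.

1. We will prepare wild type and mutant, each with either empty pBAD18 or the construct.
2. Starters will contain no arabinose. Assay medium will contain glycerol instead of glucose, which represses leaky expression.
3. Independent replicates of every strain will be split among 0, 0.0002%, 0.002%, 0.02% and 0.2% arabinose. The intermediate doses are starting points and may induce cells unevenly.
4. We will record growth curves, harvest at a comparable phase and divide polymer by cell density. Division alone cannot correct a long lag.
5. For each dose, percent rescue will be 100 × (C − M)/(W − M). C is the mutant with the construct, while M and W are the empty-vector mutant and wild type at that dose.

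Decision rules.

1. We will read the zero-arabinose data first. Reproducible rescue there will count as complementation even if induction abolishes it.
2. We will next compare the two wild-type strains. Wherever the induced construct reduces polymer or slows growth, failed rescue will not count against the gene.
3. If rescue is incomplete and the wild type is unharmed, we will raise the dose. We will adopt the lowest dose, including zero, that gives nearly wild-type output with normal growth.
4. If every dose fails, we will try a single copy under the native promoter before rejecting the gene.

Secondary outcome. We will examine lipopolysaccharide banding with and without induction, provided the deletion alters it. It will be scored separately because different phenotypes can require different amounts of enzyme.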